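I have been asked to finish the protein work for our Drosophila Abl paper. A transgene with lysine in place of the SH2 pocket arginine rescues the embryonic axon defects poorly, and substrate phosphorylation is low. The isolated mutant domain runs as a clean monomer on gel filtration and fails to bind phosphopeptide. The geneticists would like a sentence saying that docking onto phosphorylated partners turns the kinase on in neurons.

We should compare the two SH2 domains by NMR before I write that sentence. Abl uses its SH2 surface to stimulate catalysis, and a well-behaved monomer could still have that surface disturbed by the lysine. I will label wild type and mutant with ¹⁵N, collect ¹H-¹⁵N HSQC spectra in matching peptide-free samples, and plot each residue's change on a model of active fly Abl. If only the pocket responds, docking remains a reasonable explanation. If residues facing the kinase respond too, these embryos cannot tell us whether docking or the interdomain contact failed.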